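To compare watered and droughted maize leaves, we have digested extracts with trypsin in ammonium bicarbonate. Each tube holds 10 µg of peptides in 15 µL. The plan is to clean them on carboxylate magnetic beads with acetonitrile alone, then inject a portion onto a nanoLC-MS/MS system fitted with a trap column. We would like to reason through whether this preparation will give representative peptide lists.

Recovered peptide equals input minus handling losses. If surfaces adsorb a limited amount, A, from an input, M, the fraction lost that way is about A/M.

When M is roughly 10–250 ng, that fraction matters. Adding 0.01–0.1% mixed-length polyethylene glycol before bead clean-up can then more than compensate on a trap system, whereas SDS becomes harder to tolerate as M falls.

Here M is 10 µg, forty times the top of that range. The adsorbed fraction is correspondingly small, and a carrier offers no expected gain in identifications. The ordinary plan is right.

Add 6 µL of washed beads at 50 µg/µL, making 21 µL of aqueous mixture. Reaching 95% acetonitrile takes nineteen volumes, so add 19 × 21 = 399 µL. Mix, leave for 5 minutes, collect magnetically for 2 minutes and discard the solvent. Perform two 500 µL acetonitrile washes and two 54 µL elutions with 2% acetonitrile. Clarify the combined eluate at 20,000 × g for 10 minutes, then concentrate, acidify and inject your usual portion.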